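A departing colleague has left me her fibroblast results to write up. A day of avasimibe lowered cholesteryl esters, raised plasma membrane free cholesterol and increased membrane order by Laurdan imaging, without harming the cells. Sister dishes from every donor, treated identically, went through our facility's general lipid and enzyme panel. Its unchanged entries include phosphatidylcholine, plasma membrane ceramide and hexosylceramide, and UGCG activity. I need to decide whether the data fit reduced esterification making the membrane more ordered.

I would hesitate over an avasimibe result if the drug might also have suppressed glucosylceramide synthase, as it can in activated T cells. Altered sphingolipids could then account for a membrane change. But UGCG is that synthase, and its activity, substrate and product all stayed level in these fibroblasts at the same dose and exposure. That explanation is unlikely here, and I can get on with the normal analysis.

I'll subtract background, mask the plasma membrane, and calculate generalised polarisation as (blue intensity − green intensity) / (blue intensity + green intensity), using one channel calibration throughout. Then I'll average the cells within each donor and condition. Donors are my replicates, so I'll report the paired difference between drug and vehicle with a confidence interval.

The figure will place that difference next to esters, free cholesterol and viability, with the facility panel in the supplement. I'll write that avasimibe increased membrane order, consistent with SOAT inhibition leaving more unesterified cholesterol in the plasma membrane. I can draft this from the data already in hand.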